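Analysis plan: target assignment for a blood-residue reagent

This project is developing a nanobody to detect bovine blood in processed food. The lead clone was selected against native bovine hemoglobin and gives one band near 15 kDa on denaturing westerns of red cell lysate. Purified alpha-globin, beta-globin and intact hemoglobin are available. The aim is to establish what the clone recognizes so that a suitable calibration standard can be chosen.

Test alpha- and beta-globin together, alongside each chain alone, on the first blot. These natural partners migrate close together and might reassociate on the membrane as SDS is removed. A single band therefore cannot establish that one chain carries the epitope, and testing only isolated chains could wrongly exclude hemoglobin. The evidence for this behavior is limited to one nanobody against H2A–H2B, so the following steps will check whether it applies here.

1. Prepare each chain, an equimolar mixture and intact hemoglobin. Begin with about 0.5–1 µg per chain, equal in single and combined samples. Adjust this against globin staining in a lysate load that gives signal.

2. Load ladder, lysate and the four preparations, placing sample buffer on both sides of each isolated chain to guard against spillover. Finish with a second ladder, lysate and mixture.

3. Reproduce the original electrophoresis and transfer, since resolving the chains further could weaken a signal that relies on overlap. Verify transfer with Ponceau and cut through the second ladder. Probe the main piece with nanobody, and expose the other to detection reagents alone.

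4. Score a reactive isolated chain as sufficient for binding. Score reactive combined samples with blank isolated chains as provisional partner dependence.

5. Check dependence by overlay. Blot each chain separately, incubate replicate strips with the other chain in solution or with buffer, wash and probe. Only strips that received the complementary chain should react.

6. Check it also by ELISA, coating each chain and intact hemoglobin in serial dilutions from about 10 µg/mL. Include an irrelevant nanobody, and verify coating of unreactive chains with conventional globin antibodies. Use detection that does not rely on peroxidase throughout, because heme can generate its own signal.

7. Turn to modifications, variants or unrelated proteins if assembled hemoglobin also fails.

If all three assays support dependence, calibrate with intact hemoglobin. The report will leave open whether the nanobody contacts both chains or one chain shaped by its partner.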